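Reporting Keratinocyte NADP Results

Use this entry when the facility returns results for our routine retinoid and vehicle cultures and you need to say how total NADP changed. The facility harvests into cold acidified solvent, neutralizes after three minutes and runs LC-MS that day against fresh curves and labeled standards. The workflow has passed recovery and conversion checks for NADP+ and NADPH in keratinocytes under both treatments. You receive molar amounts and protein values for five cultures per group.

1. Use the delivered values. Generic profiling can reverse an apparent NADP change, probably through unequal losses between groups, but this workflow is already validated for both forms under our conditions. No repeat is needed.

2. Add each culture's moles of NADP+ and NADPH, then divide by protein, so that differences in cell material do not drive the comparison.

3. Report the retinoid-to-vehicle fold change with its confidence interval, which shows how firmly the direction is established.

4. Plot all replicates and both forms, since totals can hide opposing shifts.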